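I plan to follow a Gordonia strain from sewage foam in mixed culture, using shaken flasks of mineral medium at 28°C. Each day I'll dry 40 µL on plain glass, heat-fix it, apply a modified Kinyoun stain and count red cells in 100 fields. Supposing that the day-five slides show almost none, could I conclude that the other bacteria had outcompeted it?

Your count comes after a dried deposit has been flooded and rinsed several times, and nothing tells you how much of it stayed. A grip that holds during preparation can fail under moving liquid, and whatever is carried away looks as though it was never there. Botanists meet this when freezing aphids on leaves: liquid nitrogen poured straight onto the insect tends to knock it off, along with the mouthparts they hoped to locate.

Your rinses could likewise remove Gordonia, and you would credit its competitors. Heat alone holds broth smears of the related mycobacteria poorly, even with albumin present, so I would suspect yours too.

For mycobacteria, following heat with UV-C turns the albumin into an effective adhesive. Both are needed, so try adding 0.5% bovine serum albumin to your samples. Air-dry, heat at 65°C for 2 hours, then expose the slides uncovered for 10 minutes in a crosslinker at about 3.5 mW/cm². Since Gordonia may behave differently, and UV can weaken acid-fast staining, first count coded slides against partners shielded with dark paper. If the treatment prevents loss, the exposed slides should carry more well-stained cells.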